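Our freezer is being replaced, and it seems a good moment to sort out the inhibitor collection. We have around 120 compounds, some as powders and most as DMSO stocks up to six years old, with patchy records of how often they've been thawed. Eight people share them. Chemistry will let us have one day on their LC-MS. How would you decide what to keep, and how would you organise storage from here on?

I'd keep the identifiable powders and spend the LC-MS day on the stocks worth rescuing. First discard anything unlabelled or unwanted, plus old solutions that you can remake from powder or replace cheaply.

At five minutes per injection, expect to cover 70 to 80 samples plus blanks. Prepare them beforehand at about 10 to 50 µM in acetonitrile and water, putting compounds in current use and irreplaceable ones first. Keep those with the right mass and at least 90% UV purity, or 95% for quantitative work. Purity won't confirm concentration, so replace stocks with persistent precipitate and remake those used for important IC50s.

From here on, store powders desiccated at −20 °C unless the supplier says otherwise. Make 10 mM stocks in anhydrous DMSO where solubility allows, and freeze 10 to 20 µL aliquots in screw-cap tubes, ideally at −80 °C. Everyone takes their own aliquot and never returns it, which removes the need to log thaws. Warm tubes before opening, because absorbed water promotes precipitation and hydrolysis.

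Have one person maintain a shared sheet of compound, lot, concentration, date, box position and QC result, with an annual review. Label the new boxes before the move, and transfer everything on dry ice.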